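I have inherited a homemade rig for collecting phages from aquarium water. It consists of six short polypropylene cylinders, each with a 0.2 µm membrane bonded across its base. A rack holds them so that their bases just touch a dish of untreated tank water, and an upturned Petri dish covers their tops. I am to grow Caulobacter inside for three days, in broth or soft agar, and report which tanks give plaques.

These cylinders are effectively oversized filter-plate wells. Each holds a culture above a porous floor, with its top open to the room through the gap under the dish. I cannot count on tank water replacing whatever evaporates or drains. That could leave me with weak broth titres and empty agar harvests from a tank full of phages.

After adding host in medium with 1 mM CaCl2, I will press adhesive PCR film around each cylinder's entire rim without loading its membrane. The whole rig then goes into a lidded box with Parafilm around the joint. I will make no air holes. Phages diffuse in without an upward current, and being aerobic does not rule out enrichment in a closed well.

I am extrapolating from plates, so the rig needs a rehearsal. I will mark the liquid levels, put a known Caulobacter phage in the dish at 10^6 PFU/mL, and afterwards divide each cylinder's titre by the dish's. About one without cells means passage, and much more with cells means multiplication. A fallen level means I redo the seal.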